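"It doesn't bind heme" is what I'd wrongly write after one quick scan of a TANGO2-family protein. With oxidised heme, the telltale absorbance peak can take hours to appear. A reducing agent hastens it, possibly because the protein prefers reduced heme. My note from this reading is that surroundings set the pace, and an early blank can't separate "not yet" from "never".

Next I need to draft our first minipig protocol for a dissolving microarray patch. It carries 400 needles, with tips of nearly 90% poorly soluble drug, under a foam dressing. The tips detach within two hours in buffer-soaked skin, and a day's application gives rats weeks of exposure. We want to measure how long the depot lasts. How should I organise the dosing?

Every timing I have comes from favourable surroundings. If I build a deadline on those, a process that is simply slower elsewhere will seem not to happen. Soaked skin is like the tube with reducing agent, the living minipig is like the tube without, and patch removal is my scan. The chemistry is unrelated, but I'd risk the same false negative and abandon a usable formulation.

There's one practical difference. I can rescan a tube, whereas peeling off a patch takes any attached tips with it. Each duration therefore needs its own application.

Tips this rich in poorly soluble drug can take days to dissolve in live minipigs, perhaps because the thick, non-sweating skin offers little water. Removal at 24 hours can leave next to no depot. So I'll let the animals set the wear time, piloting the final patch and dressing for one, two and three days. I'll check used patches under the microscope and assay them along with dressings and wipes. Plasma will be drawn just before removal, closely afterward, daily for a week and then weekly. The protocol gets the shortest tolerated wear with no tips left, residual drug at a plateau and exposure that outlasts the patch.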